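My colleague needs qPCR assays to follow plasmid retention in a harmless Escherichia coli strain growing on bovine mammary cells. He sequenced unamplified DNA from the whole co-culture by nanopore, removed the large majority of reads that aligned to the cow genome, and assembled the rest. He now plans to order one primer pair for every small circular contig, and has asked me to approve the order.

Hold the order, because some assays could end up measuring cow DNA. Bovine repeats can escape alignment and assemble into convincing circles. Re-basecall for 6-methyladenine and keep unaligned reads methylated at Dam sites, a mark cattle lack that needs no bacterial reference. Start with three confidently called sites per read, at least half methylated, checking that almost no cow reads pass. These thresholds are provisional, so reassemble and compare with the original. Design primers for methylated circles that match no bovine repeats, and check rejected reads for small plasmids.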